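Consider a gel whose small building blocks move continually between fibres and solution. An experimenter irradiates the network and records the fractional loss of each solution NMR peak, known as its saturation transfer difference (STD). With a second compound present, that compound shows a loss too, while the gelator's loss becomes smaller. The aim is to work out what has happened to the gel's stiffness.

The usual reading is that the compound displaces gelator and softens the gel. Its flaw is assuming a fixed number of sites on fibres that can grow.

Molecules acquire saturation in the network and carry it into solution. At short times, therefore, roughly:

Initial STD slope ∝ saturated molecules released per second / dissolved molecules.

Dissolving fibres enlarges the denominator. Tighter binding can shrink the numerator. Either lowers the ratio, so softer, unchanged and stiffer gels can look alike.

It follows that the denominator needs its own measurement. Fully relaxed proton NMR against a coaxial standard counts only mobile molecules, giving solid fraction = 1 − visible/total. Compare samples at equal total gelator.

The network's composition remains unknown, because neither bulk nor exchange excludes incorporation. Carbon-13 cross-polarisation magic angle spinning of wet gel detects rigid components. Broad additive peaks plus additive STD imply co-assembly, and more solid gelator then makes stiffening plausible. A growing dissolved pool instead predicts softening.

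Slower release remains an inference, so test the mechanical prediction by rheology.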